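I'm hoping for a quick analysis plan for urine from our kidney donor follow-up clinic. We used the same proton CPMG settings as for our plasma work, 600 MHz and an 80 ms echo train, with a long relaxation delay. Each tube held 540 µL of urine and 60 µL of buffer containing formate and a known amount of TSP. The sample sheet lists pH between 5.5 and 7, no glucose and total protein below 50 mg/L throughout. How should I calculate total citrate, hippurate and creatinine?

CPMG peak areas reflect how many protons are present and how much signal survives the echo train. In plasma or protein-rich urine, binding reduces that survival and broadens peaks, making a linewidth-based correction useful. Your samples contain negligible protein, so quantify them normally.

Calculate concentration = tube TSP concentration × (metabolite area / TSP area) × (9 / protons in the metabolite signal), then multiply by 600/540 for dilution. Run a known mixture with the same sequence to check ordinary relaxation losses, and report your values as totals without any binding correction.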